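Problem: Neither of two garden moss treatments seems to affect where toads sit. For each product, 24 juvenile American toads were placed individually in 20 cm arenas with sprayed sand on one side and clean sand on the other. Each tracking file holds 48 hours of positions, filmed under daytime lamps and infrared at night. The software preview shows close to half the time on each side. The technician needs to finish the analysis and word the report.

Most people would first compare each product's occupancy with 50% and, if nothing differs, report that no avoidance was detected. That is the right course here. Such a reading misleads when filming lasts only about an hour, because toads may not have moved or chosen resting places, and strong avoidance can still develop. These files cover two full days and nights, so proceed normally.

1. Remove positions within a 2.5 cm strip at the boundary, where a toad could touch both surfaces.

2. Calculate occupancy for each toad over its whole recording as 100 × treated time / (treated time + clean time). Each animal contributes one value.

3. Make the routine checks. Confirm that the toads visited both sides, and plot hourly and cumulative occupancy to see that the estimate has settled. If the tracker often lost an animal, score its video manually every 15 minutes from start to finish, which gives nearly the same average as continuous tracking.

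4. Compare the individual values with 50% using a Wilcoxon signed-rank test for each product. Control the false discovery rate across the two tests.

5. Divide the distance travelled on each side by the time spent there. Faster movement on treated sand would fit reluctance to rest on it, but would not prove avoidance independently.

6. Report each estimate with its confidence interval, the number of animals, the substrate and the duration. Toads vary widely, so let the interval show how large a preference remains plausible.

If the tests agree with the preview, write: "No avoidance of either product was detected over 48 hours on sprayed sand." With settled estimates, there is no reason to repeat the experiment for longer. The conclusion applies to this species and substrate, and it does not show that either product is harmless.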